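A leaf reporter assay is supposed to tell us whether a stretch of DNA needs methylation, by directing a methylating enzyme to it. Sometimes nothing changes although methylation is essential. The plant has probably modified the DNA itself, leaving the enzyme little to do.

In tobacco lysate, a fluorescent reporter is supposed to show that an added enzyme attaches an unnatural amino acid to transfer RNA. It can glow without that enzyme, probably thanks to the lysate's own. In neither assay does adding nothing mean that nothing acts.

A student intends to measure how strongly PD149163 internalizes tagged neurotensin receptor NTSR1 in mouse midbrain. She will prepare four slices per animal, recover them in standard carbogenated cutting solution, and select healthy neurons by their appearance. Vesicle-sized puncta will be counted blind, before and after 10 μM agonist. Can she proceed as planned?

Her design also assumes that she controls the only source of the input. When the material has another, the baseline creeps towards the treated value. The midbrain, like the leaf and lysate, is an active host, and probably releases neurotensin when cut. Receptors that respond to it are unavailable to PD149163, so she risks understating the drug's action, however healthy the cells look.

She should first add a reversible antagonist, 1 μM SR48692, to the recovery and holding solution. Each slice leaves it only at imaging, for a drug-free baseline followed by 10 μM PD149163 and stacks every 15 minutes for an hour. Residual antagonist could distort low-dose responses or onset kinetics, but this dose still gives clear internalization. If well-labelled membranes respond sluggishly, she should extend the washout.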